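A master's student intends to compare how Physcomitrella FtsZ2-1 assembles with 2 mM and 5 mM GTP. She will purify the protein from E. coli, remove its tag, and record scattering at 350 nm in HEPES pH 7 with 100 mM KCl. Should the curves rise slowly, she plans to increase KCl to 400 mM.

Question 1. What would her cuvettes contain?

They would contain aggregates. Recombinant Physcomitrella FtsZ2-1 comes out of solution at neutral or acidic pH, and extra potassium also precipitates it. The resulting scattering could be mistaken for assembly.

Question 2. How should she run the comparison?

She should purify in sodium-free glycine buffer at pH 9.5–10.5 containing 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Each GTP dose then goes into 7.5 µM protein at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. An initial lag is normal. Negative-stain electron microscopy should confirm that filaments require GTP.

Question 3. Her benchmate asks, "Is the moss protein just like that, or is it the way we make it? And would that change what you do?"

The cause is unsettled, and could lie in the sequence or in the construct and its preparation. Either way, the recombinant protein forms filaments in the alkaline recipe. She should use it and report her rates as pH 10 values.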